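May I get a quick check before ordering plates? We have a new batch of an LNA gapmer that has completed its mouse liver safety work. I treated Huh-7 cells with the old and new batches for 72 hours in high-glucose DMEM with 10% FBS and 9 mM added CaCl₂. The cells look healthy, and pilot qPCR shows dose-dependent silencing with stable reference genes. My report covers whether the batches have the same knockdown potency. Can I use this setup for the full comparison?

Yes, keep your setup. Glucose is a concern when hepatoma cells are used to judge gapmer toxicity, because glycolysis can hide mitochondrial injury, and that question calls for galactose medium. Your endpoint is knockdown, which these cells report well in glucose with added calcium.

Run both batches side by side over a full concentration series in independent repeats. Normalize target RNA to your reference genes and then to calcium-matched untreated cells. Fit the curves and compare the IC50 ratio and its confidence interval with limits chosen beforehand.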